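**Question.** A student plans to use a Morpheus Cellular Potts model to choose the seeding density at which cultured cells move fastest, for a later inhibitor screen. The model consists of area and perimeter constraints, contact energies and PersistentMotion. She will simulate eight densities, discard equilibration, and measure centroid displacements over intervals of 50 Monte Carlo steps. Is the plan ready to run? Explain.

**Model answer.** Lattice jitter is the obvious concern, but the 50-step interval should suppress it.

The weaker point is that she is seeking a maximum in a model whose objects are merely encouraged to hold together. Such a search favours any condition in which the rules permit an impossible shortcut, because the score rewards movement however it is achieved.

A Potts cell is a collection of pixels sharing a label, and neither size constraint requires them to touch. Propelled against a neighbour, it can break up and pass through. This is probably why such models can speed up with crowding, yet slow down when cells are kept whole. She could therefore choose a dense culture in which real cells barely move, leaving little for an inhibitor to reduce.

The plan needs an integrity check first, since the affected parameter range is unknown. She should view dense runs with individually coloured cells and count the pieces of each, allowing for any periodic boundaries. She should then rerun all eight densities, adding only ConnectivityConstraint, and verify that isolated cells still migrate realistically, recalibrating if needed. Speed that climbs without a longer persistence time is a further warning. If the high-density advantage disappears when fragmentation does, she should discard it and take her candidate density from the intact cells.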